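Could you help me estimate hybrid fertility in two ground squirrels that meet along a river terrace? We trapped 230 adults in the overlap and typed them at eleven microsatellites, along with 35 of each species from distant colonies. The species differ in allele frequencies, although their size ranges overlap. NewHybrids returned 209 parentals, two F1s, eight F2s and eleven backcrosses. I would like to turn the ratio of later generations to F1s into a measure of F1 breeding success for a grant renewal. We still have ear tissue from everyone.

First establish that you have hybrids. With about ten microsatellites, NewHybrids can label roughly a tenth of pure animals as hybrids, which could account for all 21 of yours. Recurrent mutation can give separate species alleles of the same length, and across few loci, chance sharing resembles mixed ancestry. High posterior probabilities and converged chains do not exclude this.

1. Assemble pure references for both species, adding colonies near the terrace to your distant ones.
2. Simulate parentals, F1s, F2s and backcrosses from them, and analyze these with your actual settings. Calculate f, the fraction of simulated parentals called hybrids. If every squirrel were pure, you would expect 230 × f false calls. Unless 21 exceeds that expectation and its uncertainty, the count does not establish hybridization. This comparison matters most, and it needs your own f, because the rough tenth rests on limited evidence and a permissive cutoff of 0.5.
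3. Run Structure with K = 2 and compare each animal. Calls made only by NewHybrids remain unresolved, since Structure can miss real hybrids.
4. Rerun with and without references, and on subsets. Distrust calls that change.
5. Use the ear tissue to type suspects and references at thousands of SNPs. Recent hybrids should have mixed ancestry and lie between the species on the principal component separating them.
6. Calculate D = (ABBA − BABA)/(ABBA + BABA), ordering the populations as distant species A, terrace A, terrace B and an outgroup. Test it with a block jackknife. Ongoing local gene flow predicts positive D, while similar sharing near and far suggests older exchange or none.

In the renewal, describe the animals as putative hybrids and make no fertility estimate until they are confirmed. If SNPs show no admixture on the terrace, your result is support for strong reproductive isolation.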